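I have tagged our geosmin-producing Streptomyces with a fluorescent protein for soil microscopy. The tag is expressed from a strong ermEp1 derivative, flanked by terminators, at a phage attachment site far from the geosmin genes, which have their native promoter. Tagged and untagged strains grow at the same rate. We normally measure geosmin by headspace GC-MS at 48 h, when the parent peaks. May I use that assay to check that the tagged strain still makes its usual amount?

Grow the tagged strain and its parent side by side, and sample both at your usual 48 h. Use at least three independent cultures of each, with matched inocula and one batch of medium.

The parent's harvest time becomes unreliable when the promoters driving the biosynthetic genes are replaced. In that position, ermEp1 derivatives can postpone production and extend it by days, so the engineered strain needs its own time course. Your synthetic promoter drives only the fluorescent tag. Geosmin remains under native control and growth is unchanged, so that concern does not apply.

Put equal culture volumes into headspace vials, add the same amount of internal standard and seal them promptly. Run them in random order with a medium blank and calibration standards. Convert the peak area ratios to concentrations, and measure dry biomass from separate aliquots. Report the ratio of tagged to parental production with its confidence interval. If that interval lies within the tolerance you set beforehand, go ahead with the microscopy.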